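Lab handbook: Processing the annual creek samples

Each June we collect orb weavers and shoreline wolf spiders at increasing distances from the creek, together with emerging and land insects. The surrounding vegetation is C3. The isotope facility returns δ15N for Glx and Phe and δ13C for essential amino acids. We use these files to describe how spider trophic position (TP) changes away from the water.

1. Derive each specimen's algal protein fraction, f, from δ13C. Treat litter as terrestrial, because creek insects may eat leaves.

2. Compute X = δ15N_Glx − δ15N_Phe − [3.4f − 8.4(1 − f)] to remove the producers' signal.

3. Assign insects TP = 1 + X/7.64. Never anchor them at 2, which hides omnivory and microbial links.

4. **Assign spiders TP = 2 + (X − 1.89)/7.64.** This matters most. Their own step evidently contributes around 1.9‰ while earlier steps contribute 7.6‰, so the insect equation leaves them about 0.75 short.

5. Propagate uncertainty in f, measurements and constants, since none is exact. Standard deviations for spider enrichment, normal enrichment, algae and plants are 1.39, 0.6, 0.9 and 1.6‰, respectively.

6. Subtract the lowest prey's Glx−Phe difference from the spiders' within each energy channel. This roughly caps the spider constant, which is weakly supported, especially for orb weavers.

7. Verify that spiders exceed their diet-weighted prey by about one level. Flag suspected spider eaters, because the formula includes only one spider step.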